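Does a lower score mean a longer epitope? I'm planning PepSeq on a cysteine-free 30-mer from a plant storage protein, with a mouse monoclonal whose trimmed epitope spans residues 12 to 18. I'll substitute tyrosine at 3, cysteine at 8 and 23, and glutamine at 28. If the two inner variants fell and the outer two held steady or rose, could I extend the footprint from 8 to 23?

Best answer. Your design changes the location and the kind of edit together. Whenever those are confounded, a chemical effect on the assay can draw a convincing but false map.

Both inner positions receive cysteine, so they would probably drop even with no contact there, and you would overstate the footprint.

The default expectation in PepSeq, admittedly based on few antibodies, is that a lone cysteine costs enrichment anywhere in the peptide. Don't expect a bonus from dimers, although disulfides might be involved in the loss. A rise elsewhere proves little, because other flanking changes swing both ways. Put all three amino acids at all four positions, in triplicate beside wild type. If the drop follows cysteine, keep your present boundaries. Extend them only if most substitutions at a site abolish binding and repeat trimming agrees.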